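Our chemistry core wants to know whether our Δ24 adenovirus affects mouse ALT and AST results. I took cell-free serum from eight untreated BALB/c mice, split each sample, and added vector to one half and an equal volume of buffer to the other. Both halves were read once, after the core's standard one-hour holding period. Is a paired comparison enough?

Yes, it is. Sampling at both 12 and 48–72 hours matters when virus reaches a living liver, where early Kupffer cell death and later viral gene expression can each raise enzymes. That timing varies among labs, so pilot it if you ever inject animals. Your vector went into serum, which has no cells to injure.

For each enzyme, calculate the percentage difference within every pair, then the mean and its 95% confidence interval. If that interval lies inside the core's allowable bias, report no meaningful interference at this concentration.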